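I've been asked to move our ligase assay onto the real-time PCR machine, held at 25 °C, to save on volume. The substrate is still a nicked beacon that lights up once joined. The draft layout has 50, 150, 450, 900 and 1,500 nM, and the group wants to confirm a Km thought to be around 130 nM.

Changing instruments won't cure a beacon that responds late when concentrated. Three of these five points could read falsely slow and drag my Km down. I'll move most tubes into 10–225 nM, although that falls short of twice Km. The suggested limit of roughly 300 nM may not transfer between beacons, so I'll keep a few high tubes to look for lags and fit safely below where they start. If rates turn downward, I'll measure product amounts on a gel using quencher-free DNA. Unless those drop as well, I have no grounds for an inhibition term.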